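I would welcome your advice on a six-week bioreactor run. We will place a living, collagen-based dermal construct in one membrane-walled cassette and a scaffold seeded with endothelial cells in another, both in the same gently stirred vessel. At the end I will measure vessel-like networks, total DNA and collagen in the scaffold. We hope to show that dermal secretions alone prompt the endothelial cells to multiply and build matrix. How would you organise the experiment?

Organise it around showing that dermal cells stay out of the scaffold. With a collagen-based human skin model and nematode larvae in neighbouring standing inserts, the larvae can end up embedded in cells and matrix over weeks. Whether cassettes behave similarly is not established, and even the insert results differ between labs, so your reactor needs its own check.

Simply comparing scaffolds with and without the construct would miss this. Incoming cells and their matrix would count towards your DNA and collagen, and could influence the networks by contact.

First, give the dermal cells a stable genetic label that the endothelial cells lack. Next, run some scaffolds with the labelled construct and others in separate vessels with cell-free gel. Keep stirring, feeding and sampling identical for the full six weeks. Finally, image both sets for the label before digesting them, even if they look healthy. Labelled cells on scaffolds that shared a vessel with the construct mean separation failed.

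Until separation is verified, describe any difference as a co-culture effect in which contact remains possible, and don't assign the added DNA or collagen to the endothelial cells. If cells do cross, the first thing to try is housing scaffolds separately, feeding them filtered medium from the construct, and seeing whether the response persists.

Is that sure to work? You can rely on marked cells in the scaffold as evidence of failed separation, and on cell-free medium to exclude dermal cells whatever their route. Reproducing your effect with that medium is only worth a try. The transfer removes two-way signalling and may lose unstable factors, so a blank result would not disprove a soluble effect. Don't count on finer cassette membranes either, because the route the cells take in the skin model system is unknown.

Start with the labelled run, and move to medium transfer if the label shows up in your scaffolds.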